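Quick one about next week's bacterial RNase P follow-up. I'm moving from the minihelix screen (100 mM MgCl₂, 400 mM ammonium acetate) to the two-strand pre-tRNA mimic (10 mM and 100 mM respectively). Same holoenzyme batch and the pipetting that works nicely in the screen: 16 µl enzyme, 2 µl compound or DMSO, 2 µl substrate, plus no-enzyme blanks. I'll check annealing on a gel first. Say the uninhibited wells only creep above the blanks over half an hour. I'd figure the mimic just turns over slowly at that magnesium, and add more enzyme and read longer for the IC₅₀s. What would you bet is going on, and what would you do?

Slow turnover is possible, but 10 mM magnesium is normally ample for bacterial holoenzyme on a substrate resembling pre-tRNA. The minihelix is the one that needs help from high salt, so I wouldn't expect the fuller mimic to be inherently sluggish. Using the same batch makes bad enzyme unlikely, and your gel should catch outright annealing failure.

That gel, though, describes the substrate before it enters the well. Your pipetting puts 2 µl of DMSO into 20 µl, which is 10% if the stocks are neat. You know that is tolerated by a single hairpin in very stabilizing salt. Now you're cutting magnesium tenfold and ammonium fourfold, with a substrate that depends on two strands staying paired and folded. DMSO destabilizes RNA structure, so it could loosen the mimic or the enzyme's own RNA under those conditions. Your uninhibited wells contain it too, and nothing in the layout would reveal that the vehicle itself is inhibitory. If the readout depends on separating a fluorophore from a quencher, strand separation could also raise the blanks and shrink the window.

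My bet is therefore on the DMSO in the weaker buffer, more likely than not, although I'm less sure which RNA would suffer. More enzyme and longer reads might produce a signal while leaving you with IC₅₀s for a partly unfolded system.

Before the compound plates, I would run 0, 1, 2, 5 and 10% DMSO in the new buffer at the present enzyme concentration, each with its own no-enzyme blank. If the rate recovers as solvent falls, deliver compounds in a smaller volume or through an intermediate buffer dilution, holding DMSO at a tolerated level, probably around 1%. Only if the solvent-free wells also creep would I turn to more enzyme.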